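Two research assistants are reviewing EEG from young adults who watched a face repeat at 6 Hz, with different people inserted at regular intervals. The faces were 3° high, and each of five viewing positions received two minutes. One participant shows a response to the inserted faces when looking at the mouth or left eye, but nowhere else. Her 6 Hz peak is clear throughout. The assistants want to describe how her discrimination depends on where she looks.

The brain's response to identity depends strongly on face size, and individual detection does not level off until about 6.7°.

**1. Is this participant's pattern unusual?**

No. At 3°, responses sit so near threshold that, with two minutes per position, most adults pass in some places and fail in others. Only around one in seven passes all five. Noise alone could produce her pattern, yet real fixation differences cannot be assumed absent just because the face is small. Her 6 Hz peak shows that vision followed the stream, which happens even at inadequate sizes.

**2. What should the assistants record next?**

Above all, they should use faces at least about 6.7° high. They should test each eye, just below the nasion, the nose and the mouth. Raising the per-condition detection rate to the number of conditions gives a cautious forecast of complete detection: 0.9^5 is about 60%. Longer recordings should improve this, though their stimuli may behave differently.

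With time for one position only, just below the nasion at 6.7° should detect roughly 85% of people. The case for that position is much weaker than the case for larger faces, so a miss calls for trying others.

**3. How should they turn the new recordings into a description of her?**

They should identify the insertion rate's harmonics in the group spectrum and drop multiples of 6 Hz. At each position, they sum her spectral segments around those harmonics and pool occipitotemporal sites. They take the mean and SD of about 20 nearby bins, excluding the immediate neighbors and two most extreme values. A response counts when z = (target − mean)/SD exceeds 1.64.

Provided most participants now pass everywhere, they can compare her baseline-corrected amplitudes. A candidate preference must exceed her median by 2.5 × 1.4826 × the median absolute deviation. They should report it as established only if it returns in another recording.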